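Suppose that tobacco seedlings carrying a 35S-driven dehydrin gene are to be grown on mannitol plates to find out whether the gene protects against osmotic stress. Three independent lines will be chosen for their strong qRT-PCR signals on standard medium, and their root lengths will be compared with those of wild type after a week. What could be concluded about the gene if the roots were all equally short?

A root length arises from growth on mannitol, while the screening Ct arises from RNA made without it. Linking them assumes that the transcript persists under stress. In Arabidopsis, 35S-driven willow SmAP2-17 loses much of its transcript on salt, which is a reason to check that assumption in tobacco.

Assume that each PCR cycle doubles the product. Starting template is then proportional to 2^−Ct. Dividing by the references cancels differences in RNA input, so relative abundance is proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(references). Dividing stressed abundance by control abundance gives:

Retention = 2^−(ΔCt on mannitol − ΔCt in control).

Standard medium supplies only one of these two terms. To obtain both, grow wild type and all three lines on both media in three biological replicates, sampling at the root assay's dose, stage and timing. Use references that are stable on mannitol.

Retention near one means steady expression, whereas a fall across lines beyond replicate variation makes equally short roots inconclusive. Call the gene ineffective here only if its transcript persists.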